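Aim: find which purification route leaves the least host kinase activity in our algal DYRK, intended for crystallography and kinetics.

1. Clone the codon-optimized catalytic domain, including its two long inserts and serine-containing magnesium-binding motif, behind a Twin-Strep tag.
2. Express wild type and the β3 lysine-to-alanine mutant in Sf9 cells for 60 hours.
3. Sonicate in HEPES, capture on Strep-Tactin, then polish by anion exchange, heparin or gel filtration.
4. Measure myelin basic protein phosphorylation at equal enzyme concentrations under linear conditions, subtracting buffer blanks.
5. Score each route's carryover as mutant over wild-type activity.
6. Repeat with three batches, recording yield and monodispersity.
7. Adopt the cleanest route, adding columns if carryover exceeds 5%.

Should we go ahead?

Your score treats all activity in the mutant preparation as host kinase, so it matters what else could contribute. Contamination itself should be detectable. As a rough illustration, 0.1% of a host kinase turning over ten times per second would give 1% of the signal from a DYRK turning over once per second. Myelin basic protein accepts many kinases, and linear conditions take care of substrate exhaustion. Biotin from the medium could reduce capture, but little should accompany a cell pellet, and your yield records would show it.

The weaker assumption is that the mutant is inactive. The β3 lysine positions the ATP phosphates, and replacing it usually cuts activity sharply, but some kinases tolerate its loss. Two long inserts and a serine-containing magnesium-binding motif raise the possibility of an unusual active site that compensates. If the mutation mainly weakens ATP binding, the assay could also hide the defect. For example, raising the Michaelis constant from roughly 10 micromolar to 1 millimolar would still leave about 10% activity at 100 micromolar ATP.

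That residue would exceed your 5% threshold even in perfectly pure protein. Because it belongs to the DYRK itself, it would follow the protein through every column, making the routes look similarly dirty and prompting extra steps that cost crystallography material. Buffer blanks, repeated batches and monodispersity would not distinguish it from carryover.

I would go ahead with one change: use a mutant that also has the catalytic-loop aspartate replaced by asparagine as the inactive reference. Removing the catalytic base should push intrinsic activity far below your threshold, and your gel behaviour and monodispersity readings should flag any gross misfolding. I cannot say that the lysine mutant will retain activity, but I am fairly sure the risk is too large to let it decide the purification.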